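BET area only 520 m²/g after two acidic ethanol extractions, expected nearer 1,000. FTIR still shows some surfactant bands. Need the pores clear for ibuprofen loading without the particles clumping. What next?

Residual template is the likeliest cause. Assuming this is CTAB-templated silica, I would switch to ammonium nitrate ion exchange, which clears it well without the fusing that calcination can cause. Disperse 1 g of particles in 100 to 150 mL of 95% ethanol containing about 1 g of ammonium nitrate, sonicate, and stir at 60 °C for an hour. Do this two or three times with fresh solution, then wash with water and twice with ethanol. Fully redisperse the pellet each time, since lumps extract poorly. Ammonium nitrate is an oxidiser, so don't heat the extracts to dryness.

Follow the bands near 2,920 and 2,850 cm⁻¹ on a well-dried sample. Acidic ethanol leaves surface ethoxy groups, with a band near 2,980, so some C-H signal can persist in clean material, as it will with grafted organics. TGA helps, as CTAB is mostly lost between 150 and 350 °C.

Before repeating BET, degas 50 to 100 mg under vacuum at 120 °C overnight, since incomplete degassing also lowers the area, and fit below the pore-filling step. If the surfactant is gone but the area stays low, check low-angle XRD or TEM. Poor order and a pore volume well below about 0.7 cm³/g point to the synthesis, and further extraction won't help.

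If template persists and the silica has no organic groups you need, calcine a thin layer in air at 550 °C for five to six hours, ramping at 1 °C/min. Try a small portion first and compare DLS before and after, because some aggregation may be irreversible.

To limit clumping, keep the main batch in ethanol and dry only the analytical aliquots. Ethanol competes with ibuprofen adsorption, so exchange into hexane and load at about 30 mg/mL for 24 hours in a sealed vial. If the particles won't redisperse after hexane, impregnate with concentrated ibuprofen in ethanol instead. A DSC melting peak near 76 °C reveals drug crystallised outside the pores.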